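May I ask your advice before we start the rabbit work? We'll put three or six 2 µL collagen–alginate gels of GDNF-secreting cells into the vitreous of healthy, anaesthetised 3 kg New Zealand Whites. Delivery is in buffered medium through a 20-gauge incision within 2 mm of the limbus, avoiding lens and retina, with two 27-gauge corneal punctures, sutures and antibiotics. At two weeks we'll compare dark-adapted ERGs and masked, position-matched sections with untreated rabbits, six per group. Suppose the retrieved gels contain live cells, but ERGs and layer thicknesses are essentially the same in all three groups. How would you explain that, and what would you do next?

Let's follow the cells from buffered medium into the oxygen-poor vitreous. They could survive yet secrete little. But a 2 µL gel is only roughly 0.8 mm in radius if spherical, and GDNF can diffuse out, so with prompt transfer and good viability we'd expect continued release, though of uncertain amount.

Now we take the retina's view. It experiences a brief pressure change and mild inflammation, and our untreated controls experience neither. Could surgical swelling hide gel-induced thinning? It would have to cancel that loss across layers at both doses while leaving ERGs normal. With an anterior incision, only 6–12 µL of gel in roughly 1.5 mL of vitreous, and two weeks to recover, that is unlikely.

When GDNF arrives, it meets healthy neurons with no degeneration to prevent, so we have little reason to expect thicker layers or larger responses.

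We'd therefore read this as the procedure and both doses being tolerated for two weeks, with cell survival, although six rabbits per group could miss subtle harm. Next we'd measure GDNF in vitreous and in medium from retrieved gels, extend follow-up, and test protection in a degeneration model against gels containing non-secreting cells.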